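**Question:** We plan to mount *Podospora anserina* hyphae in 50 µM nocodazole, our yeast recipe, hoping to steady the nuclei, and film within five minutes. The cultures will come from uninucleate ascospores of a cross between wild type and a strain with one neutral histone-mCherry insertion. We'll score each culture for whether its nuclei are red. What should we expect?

**Best answer:** Mixed nuclear genotypes would normally be the worry, but uninucleate spores exclude that. What catches my eye is a strength carried between species, which can leave the less responsive one looking negative. Staining that finds the protein LRRK2 in human cells can miss it in mice, probably because they have less.

Similarly, *Podospora* microtubule bundles can outlast 175 µM nocodazole and need about 350 µM for immediate removal. Reports are mixed, so anyone testing microtubule dependence should titrate against fluorescent tubulin, or surviving tracks could mislead them.

That error requires a conclusion that depends on the microtubules being gone. You are scoring an inherited colour. Your bundles may well survive and your nuclei may move, but a moving red nucleus is still red. Keep your recipe, score as planned, and expect about half the cultures to be positive.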